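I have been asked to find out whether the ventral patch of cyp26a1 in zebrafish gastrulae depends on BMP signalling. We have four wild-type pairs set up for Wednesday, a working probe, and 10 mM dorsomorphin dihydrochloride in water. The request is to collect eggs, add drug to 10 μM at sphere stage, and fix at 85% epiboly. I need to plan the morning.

If the patch survives, I will want to conclude that it does not need BMP, so I must be confident that the drug worked. As written, the plan leaves the chorions on, and this salt is reported to dorsalize much more weakly that way. Restricted access is the likely reason, though it is untested. I will dechorionate before dosing.

At about 3 hours, both groups go into 0.5 mg/mL pronase until swirling collapses the first chorions. After three E3 washes, I will keep them submerged on agarose and move them with a wide, fire-polished pipette. At sphere, about 30 go into 5 mL of E3 with 5 μL of stock, over thin agarose, while controls get water. They will develop at 28°C in darkness.

I expect moderate dorsalization and loss of the ventral patch, which I must score separately from the marginal and anterior staining. The chorion effect rests on one laboratory's unquantified observation, so if eggs are plentiful I will also give intact siblings drug or water and see for myself.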